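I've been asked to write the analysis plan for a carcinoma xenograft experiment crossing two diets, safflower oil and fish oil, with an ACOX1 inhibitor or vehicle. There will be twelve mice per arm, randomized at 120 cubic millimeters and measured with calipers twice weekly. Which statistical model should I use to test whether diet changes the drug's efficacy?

Any model will inherit my response variable, which at present credits everything in a mixture to one component. That inflates the component, and unevenly if the mixture differs between groups. Water microbiologists face this when they count every colony surviving a disinfectant step as a mycobacterium. Other survivors can dominate plates from stagnant taps, so sites get ranked wrongly.

My false colonies would be whatever takes up room without being living cancer. If that is commonest in the fish-oil drug arm, I could lose the very interaction I'm testing, however good the statistics.

There is some evidence for just this: with fish-oil feeding, ACOX1 inhibition can deplete cancer cells and leave size unchanged, apparently because fluid, necrosis and possibly stroma preserve the bulk. So I'll make size and weight secondary and collect all arms after equal treatment time. Whole sections at three levels will give the fraction of tissue that is non-necrotic, pan-keratin-positive cancer. Multiplying by drained weight gives one burden per mouse. I'll compare drug with vehicle within each diet and test the diet-by-drug interaction on log burden.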